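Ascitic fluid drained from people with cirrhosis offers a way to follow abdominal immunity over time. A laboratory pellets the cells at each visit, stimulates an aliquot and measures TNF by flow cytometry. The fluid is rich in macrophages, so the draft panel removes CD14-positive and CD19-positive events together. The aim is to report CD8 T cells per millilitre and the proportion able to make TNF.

Start with how a cell becomes CD14-positive. An antibody detects surface protein regardless of which cell made it. CD8 T cells can acquire CD14 from myeloid neighbours, a transfer shown mainly in culture. The positive events can therefore include macrophages, doublets and genuine single T cells.

Suppose a millilitre contains N CD8 T cells, of which a fraction f carries CD14. Let p be the proportion of carriers making TNF, and q the proportion among the rest.

The producers number Nfp + N(1 − f)q. Dividing by N gives the full response:

**R = fp + (1 − f)q**

Removing CD14-positive events leaves N(1 − f) cells responding at rate q. The count falls by Nf, and the response falls by:

**R − q = f(p − q)**

Carriers tend to be stronger producers, so both results come out low. In ascites, allow for losing roughly a quarter of the cells. Because f varies between samples, no fixed correction works.

It follows that CD14 must be measured separately.

1. Assign it a channel with little spillover spread, block Fc receptors and prefer an Fc-silenced recombinant antibody.
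2. Restrict the dump to CD19 and optionally CD66b. HLA-DR, CD36, TLR2 and TLR4 would remove carriers again.
3. Select lymphocytes by scatter, then strict singlets and live, CD45-positive, dump-negative, CD3-positive, CD8-positive cells. This excludes macrophages. Retain CD56-positive cells and exclude CD4 where possible.
4. Obtain f from freshly stained cells, using a fluorescence-minus-one boundary.
5. Verify that carriers resemble other CD8 cells in size, CD45 and T-cell receptor staining, ideally with imaging. Matched blood should contain very few.
6. Report N, R and both subsets, with unstimulated values to reveal constitutive production.

The algebra is exact, but findings on abundance are mixed between laboratories. Measure f in your own fluid to learn how much it matters.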